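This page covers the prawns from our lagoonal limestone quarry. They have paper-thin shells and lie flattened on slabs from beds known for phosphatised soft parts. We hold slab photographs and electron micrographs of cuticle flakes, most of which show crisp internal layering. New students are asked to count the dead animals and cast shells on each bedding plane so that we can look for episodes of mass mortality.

The usual first move is to count laminated endocuticle as a death. That lobster rule could invent a mass mortality, because prawn moults can stay laminated throughout. Even "probable carcass" overstates it.

1. Check that the bed routinely preserves prawn muscle, so that absence is meaningful.
2. Count bodies containing muscle as carcasses, since moulting leaves none behind.
3. Count well-exposed bodies as moults when ultraviolet emission spectra from several spots match local cuticle and never muscle. Loss of the carapace alone strengthens this, given calm water and quick covering.
4. Leave everything else indeterminate, because layering cannot settle it.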